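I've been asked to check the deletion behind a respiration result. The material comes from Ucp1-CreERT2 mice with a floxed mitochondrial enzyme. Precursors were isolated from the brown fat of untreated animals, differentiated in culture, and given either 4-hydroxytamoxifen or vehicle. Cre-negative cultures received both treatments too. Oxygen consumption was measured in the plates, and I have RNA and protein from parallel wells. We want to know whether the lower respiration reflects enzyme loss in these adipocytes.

In a dosed mouse, this driver can recombine in a small fraction of choroid plexus cells even when hypothalamus, striatum and peripheral comparison organs look unchanged. For a whole-body phenotype, I would name that site and survey a fluorescent reporter cross before choosing PCR tissues. Here, induction and measurement both happened in a dish, so no other organ can account for the difference. I'll run ordinary qPCR for the floxed exon, confirm protein loss by western blot, and use the Cre-negative wells to check for an effect of the drug itself.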